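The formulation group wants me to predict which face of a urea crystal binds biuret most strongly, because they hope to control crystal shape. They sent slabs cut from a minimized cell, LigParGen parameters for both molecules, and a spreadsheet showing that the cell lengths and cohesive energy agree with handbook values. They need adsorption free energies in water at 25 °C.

First I must see whether bulk urea stays crystalline: 5 × 5 × 5 cells, at least 10 ns, 298 K, 1 bar, axes scaled independently, with tabulated OPLS-AA alongside. LigParGen is effectively a separate force field, and its much stronger charges appear to make urea a dense amorphous solid. Then I would have no faces to rank. Both spreadsheet checks can pass despite that, so I'll inspect the trajectories for frozen disorder. Adsorption work waits until I have a model that keeps the packing and behaves sensibly in water.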